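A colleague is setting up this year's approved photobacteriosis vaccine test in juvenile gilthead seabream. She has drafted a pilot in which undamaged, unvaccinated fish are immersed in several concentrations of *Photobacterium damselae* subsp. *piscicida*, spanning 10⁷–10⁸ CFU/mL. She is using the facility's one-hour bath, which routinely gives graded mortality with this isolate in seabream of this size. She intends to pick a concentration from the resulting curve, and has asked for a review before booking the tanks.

Most people would begin by varying the bath concentration until enough controls die, just as she proposes. That can fail when intact yellowtail kingfish are dipped for only a couple of minutes. The bacterium appears to enter them poorly, so deaths stay few and unpredictable across doses unless a small tail cut is made under anesthesia beforehand.

Her hour-long bath already produces a dose response in undamaged seabream with this isolate. Entry is therefore adequate, and her plan is sound. Cutting would add harm and bypass any protection the vaccine provides at the skin. She should proceed as follows.

1. Confirm that the approval covers the pilot and its humane endpoints. Let any tag implantation sites heal for two to three weeks.
2. About three weeks before the main test, assign around 20 unvaccinated fish from the trial cohort to each concentration, using two tanks per concentration. Add a sterile-bath group.
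3. Bathe the fish for one hour in aerated seawater, and confirm each concentration by plate count.
4. Record deaths daily, and check that they increase with concentration in both sets of tanks. Take forward the concentration that kills about 60–80%.
5. Challenge marked vaccinated and control fish identically, with the handler unaware of their groups.
6. Follow the facility's replicated tank layout, balancing groups so that tank differences cannot pass for vaccine effects. Keep sterile-bath fish on separate water to measure handling losses. The low spread between kingfish should not be assumed for seabream.
7. Euthanize moribund fish promptly, and test their kidneys and those of survivors by culture and PCR.
8. Report relative percent survival as 100 × (1 − vaccinated mortality/control mortality).

The review recommends no change to her exposure method, and she can book the tanks.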